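A biochemist assembling a protein-making system from purified parts naturally assumes that an enzyme left out is absent. Yet one such enzyme, nucleoside diphosphate kinase, travels as an impurity in the other ingredients. The reaction runs without it being added, and looks independent of it until those ingredients are cleaned or dropped. Any omission test can fail when the omitted thing has another way in.

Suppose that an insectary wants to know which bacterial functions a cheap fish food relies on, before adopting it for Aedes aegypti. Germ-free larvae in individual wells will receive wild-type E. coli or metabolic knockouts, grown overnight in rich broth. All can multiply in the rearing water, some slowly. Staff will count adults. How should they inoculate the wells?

A knockout is also an omission test, and here the other way in is the bacterial cell itself. Larvae digest bacteria, along with nutrients acquired in broth. This is probably why 10⁸ colony-forming units (CFU) per mL can completely conceal a substantial defect. The diet would then seem to need less bacterial help than it does.

Washing cannot remove a cell's contents, so the remedy here is dilution. Start every washed strain near 10³ CFU/mL, so that almost all the biomass is built from the diet being judged. Account for slow growers by counting bacteria in water and washed larvae, and keep 10⁸ CFU/mL as a comparison, to see which failures it rescues.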